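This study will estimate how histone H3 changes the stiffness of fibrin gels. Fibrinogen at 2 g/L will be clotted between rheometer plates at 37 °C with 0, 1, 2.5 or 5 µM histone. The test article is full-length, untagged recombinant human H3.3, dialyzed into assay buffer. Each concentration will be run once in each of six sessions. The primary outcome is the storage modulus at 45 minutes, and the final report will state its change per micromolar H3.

Exposure will be defined as the molar concentration of H3. Reporting by total mass, with lot analysis by LC-MS/MS and gel or immunoblot, is called for when the reagent is an arginine-rich thymus fraction, in which H3 may be a small share beside H4 and H2 variants. The test article here is a single recombinant histone, so the standard calculation applies and no histone family breakdown is scheduled.

Stock concentration will be measured after dialysis. Target molarities will be multiplied by 15.3 kDa, giving 15.3, 38.25 and 76.5 mg/L for the three treated conditions. Dialysis buffer will be used to equalize the added volume in all gels, and run order will be randomized within sessions.

The logarithm of the storage modulus will be regressed on H3 concentration, with a term for session. The slope will be expressed as a percentage change per micromolar, with a 95% confidence interval. If the response is clearly curved, each dose will instead be contrasted with the control. Effects will be attributed to H3.3.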